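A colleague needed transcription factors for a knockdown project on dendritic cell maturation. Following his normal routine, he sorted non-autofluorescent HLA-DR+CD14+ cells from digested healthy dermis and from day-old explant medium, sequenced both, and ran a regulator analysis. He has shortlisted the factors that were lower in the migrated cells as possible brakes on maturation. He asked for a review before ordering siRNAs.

The order should wait, because these apparent brakes may be macrophage identity factors. His digest gate admitted CD1c− macrophages together with CD1c+ dendritic-like cells. Since the macrophages largely stay in the dermis, their regulators would be depleted from the migrated sample without any cell turning them down.

He should repeat the comparison with **CD14+CD1c+ cells on each side**. These should come from live, single CD45+HLA-DR+ events lacking CD3, CD19, XCR1 and autofluorescence. Each preparation needs its own fluorescence-minus-one boundary that admits CD1c-dim cells. He should also sequence the digest's CD14+CD1c− cells, then rerun the regulator analysis on the matched pairs. Factors that still decline are worth testing, although culture alone could explain some. Those that are high in macrophages and flat in the matched cells should be dropped.

Experience elsewhere is mixed, so he should confirm the premise along the way. Digesting the exhausted explants should recover the CD1c− population, and a day's culture of that subset, freshly sorted, should leave it CD1c−.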